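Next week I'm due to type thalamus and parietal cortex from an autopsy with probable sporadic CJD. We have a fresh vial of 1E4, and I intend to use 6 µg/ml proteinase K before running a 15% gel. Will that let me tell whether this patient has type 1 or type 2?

Lightly digested type 1 PrP^Sc shows a 19 kDa band with 1E4, just where you expect type 2. Protease-sensitive abnormal PrP can too, so 6 µg/ml cannot give you a type.

Go above 25 µg/ml: use 50 µg/ml at 37 °C for one hour. Include both known types and non-CJD brain, and probe a duplicate with 3F4. An empty sample lane would leave prion disease possible. Provided the controls behave, call each region by its strongest unglycosylated band, 21 kDa for type 1 and 19 kDa for type 2.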